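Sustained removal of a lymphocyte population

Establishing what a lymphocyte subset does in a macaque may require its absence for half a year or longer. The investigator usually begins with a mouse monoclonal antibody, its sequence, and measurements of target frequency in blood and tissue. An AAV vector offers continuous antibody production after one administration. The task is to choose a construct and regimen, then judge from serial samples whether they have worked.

The measurements in such samples arise from competing processes. Transduced muscle secretes antibody, the antibody removes target cells, and the host may produce anti-drug antibodies (ADA) that clear it. With HIV broadly neutralizing antibodies, clearance often wins. Their extreme somatic mutation is associated with ADA, however, and their record can make other antibodies look much riskier than they are.

Mouse origin alone does not dictate failure. Test a simple chimera before accepting the affinity risk of framework grafting or the confounding effects of immunosuppression.

First, select a good binder, preferably near germline, and preserve its variable domains. Supply rhesus constant regions, with an IgG1 heavy chain bearing LS half-life substitutions and a C-terminal tag. Next, link the chains with furin-P2A under a CMV enhancer/chicken beta-actin promoter, adding three miR-142 target sites to the 3′ untranslated region. Screen native and codon-optimized forms of each chain, and verify binding of the most productive pair. Enroll AAV9-seronegative animals in which every target allotype is recognized. Finally, administer AAV9 at 3 × 10^12 genome copies/kg across six intramuscular sites, withholding immunosuppressants.

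As a provisional guide, expect serum antibody to crest in the second month and settle at tens of micrograms per milliliter, with wide variation. A few micrograms per milliliter can suffice. ADA may rise slightly around the crest and then recede. Escalation becomes worth considering when increasing ADA, collapsing antibody, and recovering targets occur together. Use tag staining to expose coated survivors, sample lymph node and gut, and examine other lineages expressing the target.

The evidence base is small and complicated by SIV infection, which may blunt ADA. Verify duration in uninfected animals, and be especially cautious with abundant targets, highly mutated clones, or cassettes without miR-142 sites.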